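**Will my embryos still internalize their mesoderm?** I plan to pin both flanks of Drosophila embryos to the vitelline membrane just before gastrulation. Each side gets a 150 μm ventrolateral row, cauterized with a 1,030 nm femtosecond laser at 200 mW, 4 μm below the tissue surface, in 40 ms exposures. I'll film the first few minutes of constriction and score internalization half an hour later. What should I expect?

**Best answer.** You are making an attachment while things are quiet, then looking away while it takes its load. A bond that suffices during preparation can give way under stress, leaving you measuring something you no longer have. Layered coatings on water filters do this: they survive assembly but, if never dried, can float off in storage water, probably for lack of close contact with their support.

Your load arrives when the furrow draws the flanks ventrally, about six minutes after ventral cells have lost 20% of their apical area. Before that, even untreated flanks barely move. Expect a reassuring early film, some resistance, then release and delayed invagination. You could wrongly conclude that lateral movement is unnecessary.

I predict release because of your focal depth. In practice, focusing 2–5 μm into the tissue gives a temporary restraint, whereas focusing where epithelium meets vitelline membrane gives one that lasts through invagination, presumably by fusing them better. Keep your power and exposure, but raise the focus to that interface and follow its curve. Film throughout, and check each row with a kymograph. With both intact, expect apical constriction without internalization.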